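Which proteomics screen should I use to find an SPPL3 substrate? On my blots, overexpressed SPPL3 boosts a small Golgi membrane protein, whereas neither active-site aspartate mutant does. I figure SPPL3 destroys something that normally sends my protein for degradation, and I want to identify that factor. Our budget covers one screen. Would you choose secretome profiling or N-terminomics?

Hold off, because that substrate may not exist. SPPL3 might protect your protein simply by holding it, and changing either aspartate could break that contact. This is documented for just one other pair, so test yours. Leave the aspartates intact, mutate the PAL motif, and verify normal expression and localization with no cleavage of a known substrate. Then compare abundance and co-immunoprecipitation across all constructs. If the boost persists without cleavage, cancel the screen. If every inactive mutant binds but gives no boost, screening is justified. Losing both properties throughout settles nothing.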